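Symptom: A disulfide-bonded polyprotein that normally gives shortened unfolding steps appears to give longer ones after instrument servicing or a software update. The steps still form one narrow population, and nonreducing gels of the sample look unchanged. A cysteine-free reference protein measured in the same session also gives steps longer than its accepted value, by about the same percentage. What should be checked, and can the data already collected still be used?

Check the distance calibration first, because the same percentage increase in a cysteine-free reference points to a scaling error. Compare the z piezo or position sensor calibration with its earlier value, and verify it on a certified step-height grating. Also reanalyze an old raw file. If its steps have grown, look at the software's conversion factors and worm-like chain settings.

The data are usually recoverable. If the error is constant across the range, multiply piezo displacements by the accepted reference increment divided by the measured one, recalculate extension, and refit. Keep the originals and report the correction.

Pulling speeds need the same correction. Recheck forces separately, since deflection sensitivity and the thermally calibrated spring constant can inherit the error. Repeat the measurements if the error varies with position or time.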